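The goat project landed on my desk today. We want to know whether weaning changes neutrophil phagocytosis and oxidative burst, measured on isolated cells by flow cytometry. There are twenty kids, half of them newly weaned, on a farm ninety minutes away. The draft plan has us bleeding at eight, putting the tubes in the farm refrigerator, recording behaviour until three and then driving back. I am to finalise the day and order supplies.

That plan leaves blood waiting over eight hours. Neutrophils enter apoptosis even in the cold, so I could end up measuring storage damage. With cattle blood, expect many preparations below 80% viability by six hours, in either citrate-dextrose or EDTA tubes.

I will aim to start isolation within three hours of the first bleed. Subtracting ninety minutes of driving, twenty for packing and handover, and twenty as a margin leaves fifty minutes for bleeding. The observers must stay, so my most important order is a courier. I will take ten kids per visit, alternate weaned and unweaned animals, and log each tube's delay.

The limit rests on limited cattle evidence, so goats need their own check. I will process paired tubes immediately and at three hours, comparing function and staining with a granulocyte marker, annexin V and propidium iodide. After excluding only debris, viability is double-negative neutrophils divided by all neutrophils. I will count the preparations reaching 80%. If several fail only after waiting, we will isolate on the farm.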